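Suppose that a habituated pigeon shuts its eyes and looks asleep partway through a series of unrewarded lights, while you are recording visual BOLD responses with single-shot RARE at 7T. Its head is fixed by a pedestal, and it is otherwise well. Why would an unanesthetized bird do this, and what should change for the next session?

Pigeons used to the scanner can appear to doze in its darkness. Being relaxed and unoccupied is a plausible reason, though the cause is unproven. Simply repeating the session risks presenting more lights to closed eyes. For a purely visual measurement, stay with unrewarded lights and monitor the eyelids. Otherwise, try letting the bird drink, which adds almost no head motion and preserves image quality with this sequence. Under an approved protocol, take water away overnight and pair every light with 0.2 ml. Confirm on camera that the eyes remain open, and describe the response as light plus water.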